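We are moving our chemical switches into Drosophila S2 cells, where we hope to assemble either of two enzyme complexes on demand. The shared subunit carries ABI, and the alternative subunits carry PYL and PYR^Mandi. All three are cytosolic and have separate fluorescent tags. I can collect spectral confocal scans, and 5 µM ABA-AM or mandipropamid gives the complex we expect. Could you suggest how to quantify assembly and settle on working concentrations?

A receptor redesigned for a new ligand can keep some response to the old one, so a scan showing the expected complex may contain the other as well. In mammalian cells, 5 µM ABA-AM produces some PYR^Mandi–ABI even when PYL is available, while mandipropamid gives no detectable PYL–ABI. Your ABA-AM samples could therefore contain both enzymes. The evidence is limited and comes from COS-7 cells, so test this in S2 cells as follows.

1. Read out both complexes after each compound at 5 µM. Reduce whichever compound assembles the wrong one, most likely ABA-AM. This matters more than any refinement of the analysis. Include 200 nM, where a reasonable expectation is less than 10% wrong-partner binding.
2. Acquire scans for raster spectral image correlation spectroscopy, selecting cells with all three signals inside a threefold range.
3. Obtain the autocorrelation amplitudes Gi and Gj and the cross-correlation amplitude Gij for each pair. Compute C = max(Gij/Gi, Gij/Gj).
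4. Decide whether faint signals are real by fitting a diffusion model. Physically sensible parameters indicate binding. Report zero where noise leaves no meaningful solution.
5. On the same day, measure S2 cells expressing free fluorophores and others expressing tandem fusions. Assembly efficiency is (C − C_free)/(C_tandem − C_free).
6. Plot both efficiencies against dose, and select a concentration that supplies enough of the desired enzyme with a tolerable amount of the other. Do not be surprised if ABA-AM assembles about half as much as mandipropamid. Adding more to close that gap sacrifices selectivity.
7. Confirm your choice by tethering the receptors to two distinct structures and comparing ABI colocalization with each before and after treatment. To exchange partners, start from 200 nM ABA-AM, follow with 20 µM of the antagonist PANMe, and then add 200 nM mandipropamid, adjusting the inducers to suit your curves.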